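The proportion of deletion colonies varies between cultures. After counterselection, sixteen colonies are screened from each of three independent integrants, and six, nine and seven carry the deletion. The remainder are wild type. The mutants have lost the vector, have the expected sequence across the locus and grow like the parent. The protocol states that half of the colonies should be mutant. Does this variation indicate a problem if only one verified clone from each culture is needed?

No, this is ordinary sampling variation. With sixteen colonies and a true frequency of one half, you expect eight mutants with a standard deviation of two, so six, nine and seven are all unremarkable. Your total of 22 out of 48 is 46%.

The protocol's figure is an average that assumes the second crossover is equally likely in either flank. One route leaves the deletion and the other restores wild type, which explains the remaining colonies.

You have already confirmed vector loss and the sequence, so freeze one purified clone from each culture in 15 to 20% glycerol at −80°C, record which integrant it came from, and go ahead with your three independent mutants. Next time, eight colonies per culture will give you a better than 99% chance of finding a mutant at this frequency.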